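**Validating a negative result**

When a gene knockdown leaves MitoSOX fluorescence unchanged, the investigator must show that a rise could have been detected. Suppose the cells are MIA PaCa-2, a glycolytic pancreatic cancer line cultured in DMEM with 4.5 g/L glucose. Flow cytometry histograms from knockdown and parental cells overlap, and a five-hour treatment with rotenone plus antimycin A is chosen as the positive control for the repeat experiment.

The success of this control can depend more on the medium than on the dose. While glucose is available, glycolytic cells may show little additional fluorescence even at very high inhibitor concentrations, making a sound assay appear faulty. A likely but unproven explanation is that glucose provides ATP and the NADPH needed for antioxidant defense. Respiratory inhibition and glucose withdrawal together can produce a large response that neither produces separately.

Accordingly, wash the monolayer twice with warm PBS and replace the medium with glucose-free DMEM containing dialyzed serum and the usual glutamine and cystine. Include 0.5 µM rotenone and 100 µM antimycin A, testing 1–10 µM antimycin alongside and retaining the lowest effective dose. After 4–6 hours, or sooner if viability falls, stain for 30 minutes with 5 µM MitoSOX, still without glucose. Wash and promptly record the median of viable cells.

The effect is not reported universally. Establish it for each line with four conditions: vehicle and inhibitors, each in the presence and absence of glucose.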